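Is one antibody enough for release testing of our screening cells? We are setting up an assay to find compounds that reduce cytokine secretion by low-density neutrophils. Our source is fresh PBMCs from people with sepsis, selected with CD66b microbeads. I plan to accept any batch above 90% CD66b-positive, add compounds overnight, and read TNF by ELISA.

No, you also need CD14. Sepsis PBMCs can contain weakly CD66b-positive CD14⁺CD15⁻ monocytic cells that bind your beads and satisfy your cutoff. A hit might therefore be blocking their TNF. Co-stain each batch, gate live singlets without trimming away monocytes, and count CD66b-low CD14⁺ and CD66b-high CD14⁻ cells separately. Published evidence is too sparse to predict your split. For a neutrophil screen, deplete CD14⁺ cells before the CD66b step and confirm by restaining. Otherwise, report hits as acting on a CD66b⁺ fraction of the stated composition.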